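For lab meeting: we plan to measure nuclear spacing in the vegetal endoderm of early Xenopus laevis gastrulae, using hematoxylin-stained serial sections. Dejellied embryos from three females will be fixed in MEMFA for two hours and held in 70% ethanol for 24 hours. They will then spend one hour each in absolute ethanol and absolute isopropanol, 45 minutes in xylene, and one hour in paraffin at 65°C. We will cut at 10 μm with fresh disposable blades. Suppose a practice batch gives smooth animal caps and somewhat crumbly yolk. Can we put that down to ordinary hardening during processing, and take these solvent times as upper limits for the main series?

Your explanation is plausible, because Xenopus yolk readily turns brittle in absolute alcohol, xylene and hot wax. But to treat these times as upper limits, you need to know that the crumbling comes from too much processing, since too little would call for the opposite remedy.

Fresh blades and smooth caps make a general cutting fault unlikely, and 10 μm is a reasonable thickness. Two hours in MEMFA is routine for these embryos, and a day in 70% ethanol is unlikely to do much harm.

The later steps are harder to dismiss. The animal cap is a thin surface sheet, whereas the vegetal mass is a dense block extending to the center of an embryo about 1.2 mm across. You go straight from 70% ethanol into two absolute alcohol baths, followed by what appears to be one xylene bath and one wax bath. Two hours in alcohol is probably enough at that size, but wax moves more slowly, and a single bath retains whatever xylene is carried over, including that in the blastocoel. An hour may suffice, though I can only guess at the penetration rate through packed yolk. Any residual water or xylene would leave the interior poorly supported while the cap still cut beautifully. Hardening and incomplete infiltration therefore both predict your practice result.

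The distinction matters because the crumbling is in the very tissue you want to measure. Cracks displace nuclei and lost fragments remove them, distorting spacing across serial sections. Using three females will not average out a shared processing artifact.

So I would not yet attribute this to hardening or cap the times, as you risk locking in the cause of the damage. First split one fixed clutch among the current schedule, shorter solvent steps, longer solvent steps with fresh changes, and the current solvents followed by several wax changes. Then use whichever gives intact vegetal endoderm for the main series.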